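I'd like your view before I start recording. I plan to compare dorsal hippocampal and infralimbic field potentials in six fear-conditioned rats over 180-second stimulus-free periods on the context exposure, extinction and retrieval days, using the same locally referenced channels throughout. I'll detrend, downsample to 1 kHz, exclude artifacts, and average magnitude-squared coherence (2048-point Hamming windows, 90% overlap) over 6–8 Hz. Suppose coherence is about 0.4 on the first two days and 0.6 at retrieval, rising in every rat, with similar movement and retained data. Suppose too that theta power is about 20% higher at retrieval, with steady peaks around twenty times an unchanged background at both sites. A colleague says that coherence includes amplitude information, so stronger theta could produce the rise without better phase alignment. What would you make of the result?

Coherence was developed for stationary signals in additive noise. It is normalised by both power spectra, so simply scaling a signal changes nothing. Amplitude matters when the signal-to-noise ratio changes, or when bursts dominate the average, so the question is whether your recordings have either feature.

Stronger theta does reduce dilution by background, but yours is already well clear of it. At twenty times background at both sites, coherence is multiplied by roughly (20/21)², or 0.91. With 20% more power, that becomes (24/25)², or 0.92, taking 0.40 to about 0.41. Even if the ratio were only five across the band, you would reach just 0.42.

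Field potentials can also violate stationarity, with large shared bursts receiving extra weight. That would have to change substantially at retrieval to add 0.2, and your steady peaks, similar movement and artifact exclusion give little reason to suspect it. Similar retained data also keep the estimator's bias comparable.

I would read this as a real increase in the consistency of hippocampal–infralimbic theta phase relations at retrieval. Your colleague's mechanism exists, but accounts for only about 0.01–0.02 of the 0.2 rise. Go ahead as planned, and report power alongside coherence.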